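Indirect assays borrow the cell's machinery, and an experiment that alters this machinery alters the answer. Resazurin, for example, estimates cell number because cells turn it into a fluorescent product. In hormone-starved prostate cancer monolayers, anti-androgens can increase fluorescence without any growth, apparently by increasing conversion per cell. Signal per unit cannot be assumed constant.

**Worked case**

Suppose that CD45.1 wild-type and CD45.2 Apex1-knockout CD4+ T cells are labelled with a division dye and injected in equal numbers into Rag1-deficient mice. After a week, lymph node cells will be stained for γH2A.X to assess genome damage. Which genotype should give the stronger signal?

Once more, a cellular reaction lies between quantity and measurement, and the perturbation can change its yield. Lesions take the place of cell number, and histone phosphorylation that of dye conversion. The direction must be learned separately: here, signal per lesion can fall, probably because abasic sites go uncut and fewer cells cycle. Equating brightness with damage would then rank the genotypes backwards.

Predict the wild type. Healthy proliferating T cells are strongly positive, and knockouts can show little staining despite abundant abasic sites and increased apoptosis. Laboratories have not found this uniformly, so check that the knockout-to-wild-type ratio within each host is below one. Report it as replication and repair signalling. In a parallel group, sort cells on days four to five for an aldehyde-reactive probe assay, expecting the greatest lesion excess after more than two divisions, and stain for annexin V.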